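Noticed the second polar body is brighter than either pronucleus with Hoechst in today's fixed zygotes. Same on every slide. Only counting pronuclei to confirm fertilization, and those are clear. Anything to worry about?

No, that's normal. The second polar body packs a haploid set of chromosomes into a tiny, condensed nucleus, while each pronucleus spreads a comparable amount of DNA through a much larger volume. Hoechst therefore looks brighter in the polar body, and seeing it on every slide is just what you'd expect.

Since your pronuclei are clear, carry on counting, with two pronuclei plus a second polar body indicating normal fertilization. Set the exposure for the pronuclei even if the polar body saturates, and focus through each zygote so you don't miss an overlapping pronucleus or count a polar body lying above or below the cytoplasm as a third.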